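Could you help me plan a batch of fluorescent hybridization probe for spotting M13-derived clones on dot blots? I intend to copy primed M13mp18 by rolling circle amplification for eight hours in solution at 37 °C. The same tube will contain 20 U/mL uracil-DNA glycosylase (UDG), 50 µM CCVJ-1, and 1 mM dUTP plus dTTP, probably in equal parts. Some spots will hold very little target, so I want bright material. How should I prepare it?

Change the equal mixture to 1% dUTP. UDG removes incorporated uracil, and CCVJ-1 lights up when it traps the resulting abasic sites, so a generous supply of dUTP looks sensible. It does give more light for roughly the first 100 minutes. In extended runs under your conditions, however, the order reverses and fractions below 2% are brighter. An hour's test would steer you to the wrong recipe.

1. Prepare the probe reaction with 10 µM dUTP and 990 µM dTTP. Leave the other nucleotides, polymerase, UDG and dye as planned.
2. Check the dye supply. Complete consumption of that pool could create 10 µM sites, well within your 50 µM dye. The equal mixture could create 500 µM.
3. Set up a matching tube with 1 mM dTTP and no dUTP.
4. Incubate both at 37 °C for all eight hours. Expect a modest early signal, and do not add dUTP to hurry it along.
5. Confirm that the probe reaction is clearly brighter than the control, which shows that labeling is working.
6. Clean up the product and try it on known positive and negative spots before screening clones.

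Is this certain to give you the best probe? No. The advantage of low dUTP applies to fluorescence in the amplification mixture, and a blot also depends on recovery, hybridization and washing. That is why the last step matters. Nor is the reversal established for a small circle or for different dye or enzyme conditions. If you change those, compare 0, 1, 10 and 100% dUTP at a fixed combined concentration and select by the final reading.

For the reaction you describe, make the batch at 1% dUTP and assess it at eight hours.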